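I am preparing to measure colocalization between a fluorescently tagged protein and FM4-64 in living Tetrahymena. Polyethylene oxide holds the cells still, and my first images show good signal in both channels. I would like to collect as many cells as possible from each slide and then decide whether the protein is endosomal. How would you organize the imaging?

Plan on many fresh slides, each imaged promptly. The longer Tetrahymena stay mounted, particularly in your polymer, the more of them show apparent multivesicular phagosomes. These take up FM4-64 and can be miscounted as endosomes.

Before each capture, hide the protein channel and search the cell's full depth for phagosome-sized stained bodies enclosing smaller vesicles. Photograph and score only cells with few or none, using a cutoff chosen beforehand. The timing is not well established, so watch one trial slide and change subsequent slides before affected cells become common.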